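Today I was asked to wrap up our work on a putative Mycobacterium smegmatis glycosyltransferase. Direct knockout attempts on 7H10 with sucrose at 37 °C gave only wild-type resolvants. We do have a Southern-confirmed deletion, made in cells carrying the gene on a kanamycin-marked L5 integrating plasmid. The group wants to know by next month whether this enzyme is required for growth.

Ordinarily this would be written up as essential, but that confuses a mutant we couldn't isolate with one that cannot grow. Ours might merely fare poorly on sucrose.

I'll electroporate the deletion strain with an empty hygromycin-marked L5 vector and, separately, the same amount carrying the glycosyltransferase gene. After a generous incubation on hygromycin alone, I'll find kanamycin-sensitive colonies and verify them by PCR and Southern blot. If both vectors give similar swaps per microgram, the enzyme is dispensable and I have the null. If only the gene-bearing one swaps, I'll report essentiality on this medium at 37 °C.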